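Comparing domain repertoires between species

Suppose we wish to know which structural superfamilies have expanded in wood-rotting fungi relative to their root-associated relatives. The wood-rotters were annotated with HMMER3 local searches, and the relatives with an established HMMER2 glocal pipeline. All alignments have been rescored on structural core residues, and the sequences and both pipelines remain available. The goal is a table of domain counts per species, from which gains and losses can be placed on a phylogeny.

Set a separate, empirically calibrated cutoff for each program before counting anything. Reported wrong-superfamily hits tend to receive more significant core E-values from HMMER3 local, although one might expect HMMER2 to gain more from losing its loop penalties. A common cutoff thus filters the two fungal groups unequally, and a software difference can pass for an evolutionary expansion.

Calibration begins with the core positions. Take them from DSSP or, lacking a structure, from conservation, predicted secondary structure, complexity and globularity. Weight each predictor by its maximum difference between true-positive and false-positive rates on known structures. Omit models with no core.

Next, link reference superfamilies to all their models and search their sequences against the full library with both pipelines. A hit to an unlinked model is a negative. Divide each score into core and remnant sums, and turn these into E-values using the model's calibration and the database size. For each program, calculate

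FPR(t) = (reported negatives with core E ≤ t) / (reported negatives).

Choose the two values of t that give the same target rate, and do likewise for the core-to-remnant E-value ratio. HMMER3's core cutoff will probably be two to three orders of magnitude lower. This expectation has a slim evidence base, so test errors and sensitivity on held-out superfamilies and examine strong negatives for structural kinship. Recalibrate if either pipeline changes.

Equal rates still do not ensure equal numbers of false domains, because FPR covers only reported negatives and HMMER2 may report several times more. Run both pipelines on every fungus. Before thresholding, pair same-model hits that overlap by 90% or more, and average (1 − FPR) × model coverage across programs, entering zero where one finds nothing. This discounts fragments that could inflate copy numbers.

Only then build the count table, using the same acceptance procedure for all species, and infer gains and losses.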